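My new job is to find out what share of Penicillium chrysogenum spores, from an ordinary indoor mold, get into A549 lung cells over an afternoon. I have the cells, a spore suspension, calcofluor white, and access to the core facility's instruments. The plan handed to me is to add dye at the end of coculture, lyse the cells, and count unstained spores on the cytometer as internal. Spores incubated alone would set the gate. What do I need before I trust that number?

I need to know that spores sitting outside these cells really stain. With Aspergillus fumigatus on BEAS-2B cells in serum, most conidia read as calcofluor-negative while still external, even against a cell-free control matched for time and medium. Whether my pairing behaves that way isn't established, but I can't assume it is exempt.

So I'll set up parallel cocultures and stop them early, at three hours. One set gets unlabeled spores and goes through the planned flow assay. The other gets spores labeled with calcofluor beforehand. I'll fix that set, outline the membranes with fluorescent wheat germ agglutinin at 5 µg/mL for 30 minutes, and collect confocal z-stacks through the whole cells. A spore counts as internal only if it lies within the cell boundary in three dimensions. Since washing removes many spores, my denominator will be the cell-associated ones.

If external spores stain reliably and the two readouts agree, I can keep the cytometer. If the dye-negative fraction sits well above the imaged internal fraction, I'll do the whole job by microscopy.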